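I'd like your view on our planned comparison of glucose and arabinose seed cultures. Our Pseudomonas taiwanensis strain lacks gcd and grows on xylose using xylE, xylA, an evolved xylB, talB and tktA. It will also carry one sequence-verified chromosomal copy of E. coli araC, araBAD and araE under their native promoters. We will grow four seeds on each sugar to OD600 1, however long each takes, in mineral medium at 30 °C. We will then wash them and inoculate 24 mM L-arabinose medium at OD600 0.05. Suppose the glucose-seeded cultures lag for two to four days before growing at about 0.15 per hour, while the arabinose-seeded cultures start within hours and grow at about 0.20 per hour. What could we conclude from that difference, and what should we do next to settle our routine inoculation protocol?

The tempting reading is that arabinose seeds are already induced, while glucose seeds need time to switch. That is possible, because AraE imports the sugar that induces its own expression, so uninduced cells could be slow to start, particularly with foreign promoters.

However, two to four days is long for induction. Washing removes residual glucose, the gcd deletion prevents acidification through that enzyme, and harvesting at equal density makes a large growth-phase difference less likely.

What remains is selection. Growing seeds for however long they take allows rare arabinose-adapted mutants to take over, hiding the same delay in the seed flask. At 0.15 per hour, 48 hours gives exp(0.15 × 48), or about 1,300-fold growth, and 96 hours gives exp(0.15 × 96), or about 1.8 million-fold. Your lag could therefore be the outgrowth of a tiny minority. Verifying the original cassette does not exclude later changes there or elsewhere.

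The growth rates also matter. Genetically identical cells should approach the same rate once induced, so a persistent difference between 0.15 and 0.20 per hour would hint at further selection in the arabinose lineages.

You could thus conclude that seed history matters, but not that preinduction explains it. Next, isolate colonies from each arabinose seed, passage them on glucose for about twenty generations to erase induction, and return them to arabinose alongside the identically treated parent. A returning lag would support reversible adaptation, whereas a retained fast start would indicate a heritable change worth identifying by genome sequencing.

I expect the fast start to persist, with roughly three-to-one confidence. If it does, bank a characterized clone as a new strain and start routine cultures from that stock. Adopt arabinose seeding as simple preconditioning only if the advantage disappears after growth on glucose.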